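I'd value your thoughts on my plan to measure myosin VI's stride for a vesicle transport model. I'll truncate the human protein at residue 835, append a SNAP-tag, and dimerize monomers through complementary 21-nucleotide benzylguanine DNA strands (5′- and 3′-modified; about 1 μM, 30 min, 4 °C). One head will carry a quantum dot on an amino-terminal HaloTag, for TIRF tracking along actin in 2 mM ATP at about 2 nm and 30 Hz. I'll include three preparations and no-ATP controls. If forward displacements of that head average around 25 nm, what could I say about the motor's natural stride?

You could say very little about the natural stride, because 25 nm would describe a motor with shortened legs. Cutting at residue 835 keeps the converter and the two calmodulin-binding sites, but removes the proximal tail, roughly residues 835 to 915, and the single alpha helix beyond it. That region is thought to supply much of the reach that lets myosin VI take long steps with such a short lever.

Could the SNAP-tags and DNA alter the spacing, or even restore that reach? A 21-base-pair duplex is about 7 nm long, but with one strand modified at the 5′ end and its complement at the 3′ end, both proteins attach at the same end. You get a compact joint with a few nanometres of tag and linker on each side. That is a small change beside what you have removed.

Remember too that you are following one head. In hand-over-hand walking it moves twice as far as the molecule does per step, so 25 nm implies steps of about 12 to 13 nm. Dimers that retain the tail take steps of roughly 30 to 36 nm, with head displacements around 60 to 70 nm. Your replicates and no-ATP controls would establish reproducible, ATP-driven movement, but they all share the truncation.

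For the transport model, I'd move the junction out to around residue 1020, keep the same labelling, and measure that construct.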